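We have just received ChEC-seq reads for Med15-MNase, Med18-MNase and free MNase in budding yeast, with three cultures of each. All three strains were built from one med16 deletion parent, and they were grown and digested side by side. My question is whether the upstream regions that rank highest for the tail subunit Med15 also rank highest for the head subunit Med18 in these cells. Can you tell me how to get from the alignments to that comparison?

The usual first move is to divide each fusion's signal by free MNase, and here that is right. It becomes unsafe in comparisons across genotypes, where a mutation can change the control's abundance or cleavage on one side and create a false binding difference. Gene ends within each library can then be the better reference. Your strains all carry the same deletion, so both fusions share one appropriate control.

Count signal in the strand-aware 500 bp window upstream of every transcription start site and convert it to counts per million. Inspect the replicates, average those that agree, and remove windows with too few control reads to give a steady ratio. For each subunit, take log2(fusion/free MNase), which allows for some regions simply being easier to cut.

Rank the regions, plot one subunit against the other, and report the Spearman correlation and the overlap between the top groups. Look at the undivided tracks too, since noise in a shared denominator can add correlation. The fusions may cut with different efficiencies, so avoid reading their signal heights as relative amounts of bound protein.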